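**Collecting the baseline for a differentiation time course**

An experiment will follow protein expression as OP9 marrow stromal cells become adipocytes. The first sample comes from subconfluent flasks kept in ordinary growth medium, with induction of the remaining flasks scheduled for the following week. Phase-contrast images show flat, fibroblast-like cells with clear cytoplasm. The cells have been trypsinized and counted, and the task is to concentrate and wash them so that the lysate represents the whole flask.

The choice of which fraction to keep becomes uncertain once a stromal culture has made adipocytes. After six days of induction, OP9 adipocytes are expected to sediment alongside less developed cells, while differentiated C3H10T1/2 or mouse ear mesenchymal cultures can send adipocytes to the surface. These differences remain unexplained, so an induced culture needs both fractions inspected.

This baseline sample has never been induced, and its cells show no lipid stores. Their density is about 1.06 g/mL, and lipid would have to occupy roughly two fifths of their volume before they floated in buffer. There is no adipocyte population to locate or purify, and routine pelleting is appropriate.

Neutralize the trypsin with serum-containing medium and centrifuge at about 300 × g for five minutes. Aspirate and discard the supernatant. Resuspend the pellet in cold phosphate-buffered saline and spin again, then repeat the wash to remove serum proteins. Drain the final pellet, add lysis buffer with protease inhibitors, and measure the protein concentration. Freeze the lysate in aliquots until the later samples are ready.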